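A microscopist who sees huntingtin protein clumps stained as bright rings naturally assumes that their centres are hollow or impenetrable. Yet an antibody against another part of the protein can fill them in. The first antibody's site is probably less available inside. Any probe with one foothold can overlook material in this way.

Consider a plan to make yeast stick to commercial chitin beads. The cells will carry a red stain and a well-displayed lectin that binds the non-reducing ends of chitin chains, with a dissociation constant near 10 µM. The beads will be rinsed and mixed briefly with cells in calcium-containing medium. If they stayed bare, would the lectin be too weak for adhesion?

Here too, everything rests on one small feature of a densely packed target. The bead corresponds to the clump, and its chain ends to the elusive antibody site. A cell needs several weak bonds at once, and probably finds too few ends within reach. Bare beads could therefore condemn a perfectly serviceable lectin.

The microscopist can change antibodies, but here the probe is what is being tested, so change the surface. Partial chitinase digestion cuts new ends and can turn no specific adhesion into heavy coverage. An untested first recipe is 0.1–1 mg/mL *Trichoderma viride* chitinase, at pH 6 and 25 °C, for 15–240 minutes. Wash away released sugars, and judge the lectin only after comparing displaying and non-displaying cells on both digested and untreated beads.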